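In whole-cell recordings of inhibitory currents from cultured mouse hippocampal neurons deficient in synaptotagmin-1, -7 or both, access resistance roughly doubles between two 10 s pulses of 0.5 M sucrose given 40 s apart. Such pulses empty the readily releasable pool of synaptic vesicles, and the ratio of second to first charge is usually read as the fraction refilled. That reading overlooks a change in the recording itself, because access resistance is the electrical resistance between pipette and cell.

Hypertonic stress is the likely cause, although solution flow could instead disturb the pipette. Either way, circuit theory predicts that higher resistance shrinks the second response and understates recovery. The size of this bias isn't established.

The rise is similar in single- and double-deficient neurons. Whether it extends to wild-type neurons, excitatory currents, slices, or other doses and intervals isn't established, so use this nearly free check there too.

1. Cancel pipette capacitance, then apply a 5 mV hyperpolarizing step 100 ms before each pulse. Estimate access resistance as the step size divided by the peak capacitive current. Report both resistances and their ratio for every group.

2. If resistance is stable, go to step 3. If it rises, repeat with isotonic solution in fresh cells. A rise there too means that solution delivery or patch stability needs attention. A rise only with sucrose points to the sucrose solution.

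3. Calculate each response's voltage error, I × R, where I is the current and R is the uncompensated resistance. Compare it with the driving force V, the difference between holding and reversal potentials.

4. If the error is appreciable, first try series resistance compensation, readjusted before each pulse. Also see whether your conclusion survives correcting traces point by point as I/(1 − I × R/V), using magnitudes, before subtracting the steady current and integrating. This correction assumes a linear conductance and ignores dendritic voltage errors and resistance changes during the pulse.

The usual ratio needs no resistance correction when voltage errors are negligible in both pulses, or when refilling is measured optically in unpatched cells.

Otherwise, comparing uncorrected ratios between identically recorded groups is workable as a rough guide. Compare their resistance changes and their voltage errors, because the same rise should distort larger currents more. If either differs, rely only on conclusions that survive step 4. Report the result as relative recovery at that interval rather than the fraction refilled.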